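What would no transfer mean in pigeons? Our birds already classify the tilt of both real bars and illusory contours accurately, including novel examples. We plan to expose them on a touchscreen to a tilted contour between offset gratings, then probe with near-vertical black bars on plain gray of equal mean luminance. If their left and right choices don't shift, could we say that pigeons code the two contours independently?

Best answer: Most readers will ask whether pigeons can use the illusory contour at all, but their accuracy on novel examples covers that.

I'd look at the supposedly irrelevant part of the picture, which is replaced between exposure and probe. Adaptation can show up less strongly in new surroundings, possibly because it is context-specific. With the gratings gone, your birds might give a flat result despite shared coding, and you would report an independence that isn't there.

Human tilt aftereffects depend partly on background resemblance, and equally bright gray can mask exactly this transfer. Pigeons may differ, so test it. Present the probe over unbroken gratings that copy the inducers' orientation, width, spacing and luminance, with no offsets. Use gray and short orthogonal lines, at the same mean luminance, for comparison. Train on all three, and measure each bird's shift from its unadapted choices on the same background. If gray is concealing transfer, it should emerge on the copied gratings.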